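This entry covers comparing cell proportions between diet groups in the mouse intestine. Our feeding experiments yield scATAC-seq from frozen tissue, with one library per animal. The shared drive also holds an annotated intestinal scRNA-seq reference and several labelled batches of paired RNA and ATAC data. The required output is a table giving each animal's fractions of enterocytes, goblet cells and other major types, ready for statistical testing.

1. Sum fragments over gene bodies plus 2 kb upstream, processing paired and experimental samples identically. Peaks retain enhancers but can mislabel more cells, probably through sparsity, and wrong labels distort proportions.
2. Run Seurat bridge integration, building the paired data's ATAC reduction from these gene activities and projecting your samples into it. The pairing still supplies the link to RNA.
3. Compare average per-type error against peaks on withheld paired batches, because the benefit is unproven in intestine.
4. Tabulate the better labels by animal, since animals are the replicates.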